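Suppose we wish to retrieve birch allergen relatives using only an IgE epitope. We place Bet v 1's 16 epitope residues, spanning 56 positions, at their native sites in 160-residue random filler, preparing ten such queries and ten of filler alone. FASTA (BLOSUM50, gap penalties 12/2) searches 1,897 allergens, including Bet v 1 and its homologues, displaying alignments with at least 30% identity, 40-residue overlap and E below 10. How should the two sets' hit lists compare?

My first worry is that 16 scattered identities would give FASTA nothing to seed on. But are they really scattered? The Bet v 1 epitope of this size and span is the one centred on the glycine-rich loop, with about eleven consecutive residues, ENIEGNGGPGT, and five outliers. That run supplies plenty of consecutive word matches, and its glycines, asparagines and proline score well, giving about 78 in BLOSUM50. The best chance alignments of a 160-residue query against a database this size should score roughly 70 to 85. So the core alone is competitive, and any favourable extension lifts it further. I'd estimate E values of roughly 0.001 to a few, generally inside a cutoff of 10. The loop is also well conserved among birch relatives, so they should benefit too.

Next I wonder whether the display filters throw those matches away. Sixteen of 56 is 29% identity, but the 40 intervening filler positions add about two chance identities, bringing me to roughly 32%. Shorter alignments containing the core have higher identity. Will the alignment reach 40 residues? The five outliers contribute about 36 points, while the filler costs roughly 30 to 40, so extension is about break-even and depends on the filler. Some alignments will stop short and be hidden. However, the many isoforms and homologues each align slightly differently, giving each query several chances. I expect this to thin the lists without erasing the difference between the sets.

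I therefore expect the epitope queries, as a set, to retrieve Bet v 1 and its close PR-10 relatives repeatedly, often in clusters near the top, with modest E values and identities mostly in the thirties. Counts will vary with filler, and some queries may miss the parent. Filler alone should return zero to a few weak, unrelated hits per query, with no consistent Bet v 1 family enrichment.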